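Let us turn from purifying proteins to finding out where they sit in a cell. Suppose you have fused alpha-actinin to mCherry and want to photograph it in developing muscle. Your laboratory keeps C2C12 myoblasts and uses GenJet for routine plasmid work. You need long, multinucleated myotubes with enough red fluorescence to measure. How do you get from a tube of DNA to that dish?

Remember that these cells have two jobs: they must take up DNA, and they must fuse. The supplier tells you to trypsinize them, transfect them in suspension and replate. Do that, and many stay round, while the few myotubes are small and faint. Perhaps detachment and concentrated polymer stress cells that depend on close contact, although that is unproven. Extra cells will not rescue the dish, and waiting to transfect finished myotubes fails too. So leave the myoblasts attached, transfect when they are nearly confluent, and differentiate within hours.

Here is how. Put 300,000 cells in a 35 mm dish. About 36 hours later, they should cover 95% of it. Combine 2 µg plasmid with 8 µL GenJet in 200 µL serum-free DMEM, and allow 15 minutes at room temperature.

Now take off the growth medium, put on a separate 200 µL of serum-free DMEM, and add your mixture drop by drop. Why two portions? The complexes stay concentrated while they form, yet the cells get just enough liquid to cover them. Give them 20 minutes at 37°C, then add 2 mL warm growth medium.

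After another 3.5 hours in the incubator, wash with PBS and switch to 2 mL differentiation medium. That is DMEM with 2% horse serum, 1 µM insulin, 25 mM HEPES, and GlutaMAX, nonessential amino acids and antibiotic-antimycotic at 1% each. Replace it every day and aim for day 7, since older sheets may peel away.

Check for elongated myotubes in brightfield. Then photograph five random fields at identical settings, multiply fluorescent area by total intensity, and verify the fusion protein on a Western blot. These conditions rest on limited work with a myosin fragment, so for alpha-actinin you should sample several days to find your own best endpoint.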